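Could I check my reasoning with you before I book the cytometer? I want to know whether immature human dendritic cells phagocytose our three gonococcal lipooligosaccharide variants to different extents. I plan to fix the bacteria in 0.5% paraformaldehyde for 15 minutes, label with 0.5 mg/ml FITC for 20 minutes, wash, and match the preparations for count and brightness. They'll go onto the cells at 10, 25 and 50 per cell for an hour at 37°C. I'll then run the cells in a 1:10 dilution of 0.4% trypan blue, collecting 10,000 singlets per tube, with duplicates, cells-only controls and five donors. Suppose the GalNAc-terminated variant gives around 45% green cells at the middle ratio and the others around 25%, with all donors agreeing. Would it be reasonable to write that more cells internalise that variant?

The word "internalise" rests on the trypan blue, since a variant that merely stuck better would also give more green cells if surface fluorescence survived. Your dilution gives 0.04%, or 0.4 mg/ml, which is within the usual range for quenching FITC, and the dye stays present during acquisition. Small, fixed bacteria on the cell surface are readily accessible to it, while live dendritic cells exclude it.

Could a little residual signal explain your gap? An extra fifth of all the cells would have to carry enough quenched bacteria to cross the gate while ingesting none. That is unlikely for such actively phagocytic cells after an hour at 37°C. With brightness matched, no variant is inherently harder to quench, so leftover fluorescence might nudge the percentages but should not turn 25% into 45%.

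So yes, with five donors agreeing, you can write that more dendritic cells internalised the GalNAc variant, about 45% versus 25% at 25 bacteria per cell after one hour. Go ahead and book the cytometer.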